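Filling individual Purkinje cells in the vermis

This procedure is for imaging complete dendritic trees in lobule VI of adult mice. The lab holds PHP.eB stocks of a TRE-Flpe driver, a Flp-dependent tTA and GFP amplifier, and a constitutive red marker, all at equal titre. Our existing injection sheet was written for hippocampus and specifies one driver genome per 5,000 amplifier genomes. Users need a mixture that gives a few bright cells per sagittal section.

1. Start at 1:30 driver:amplifier. Labelling begins with leaky Flpe expression, which varies by cell type, and Purkinje cells need roughly 30–300 times more driver than hippocampus.
2. Combine 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl twofold-diluted marker. Never dilute the finished mixture, because activation drops nonlinearly with genomes per cell.
3. Also prepare 1:10 and 1:100, altering only the driver, and inject replicates with 250 nl. The starting value rests on limited evidence.
4. After three weeks, select the ratio giving separable arbors just outside the injection centre.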